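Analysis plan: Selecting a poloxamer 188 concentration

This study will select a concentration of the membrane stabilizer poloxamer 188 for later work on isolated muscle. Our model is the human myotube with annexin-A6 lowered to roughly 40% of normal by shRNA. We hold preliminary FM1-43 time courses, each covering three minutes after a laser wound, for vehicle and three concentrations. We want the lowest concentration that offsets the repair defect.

Primary endpoint. Selection will rest on cell loss one hour after wounding. At this level of depletion, about half the short traces may be impossible to classify. Counting only clear failures could shrink the apparent defect and obscure any protection, while a forced cutoff would conceal the uncertainty.

Cultures. We will check that depleted myoblasts fuse and, if they do not, transduce about eight hours after starting differentiation. Knockdown will be quantified by myotube immunofluorescence, because lysates also contain unfused myoblasts.

Mapping. New cultures will grow on gridded glass. Each field will be photographed with its code, and targets and unwounded neighbors will be numbered.

Injury. Targets will receive successive wounds of about one square micrometer in 2 mM calcium, at a laser dose most scrambled controls survive.

Dye recording. Frames will be collected every one to two seconds for three minutes, with control plateaus expected around 80 seconds. Controls with and without calcium will fix the limits for repaired (low plateau) and unrepaired (large continuing rise). All other traces will be reported as undetermined.

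Calculation. Fields will be photographed again at one hour, and every numbered cell scored as attached or missing, without exclusions for disappearance. Loss equals missing wounded cells divided by all wounded cells. Each condition will include about 100 cells across five independent experiments. We will select the lowest concentration that reproducibly moves loss from the vehicle level to near the scrambled level.

Validation. Because results elsewhere are inconsistent, we will test the endpoint here. Every arm will be checked for retention of unwounded neighbors, viability of remaining cells, and loss of clearly unrepaired cells. A second shRNA will test specificity. We will abandon the endpoint if knockdown or treatment alters adhesion, or if dead cells remain attached. It will not detect delayed but successful repair.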